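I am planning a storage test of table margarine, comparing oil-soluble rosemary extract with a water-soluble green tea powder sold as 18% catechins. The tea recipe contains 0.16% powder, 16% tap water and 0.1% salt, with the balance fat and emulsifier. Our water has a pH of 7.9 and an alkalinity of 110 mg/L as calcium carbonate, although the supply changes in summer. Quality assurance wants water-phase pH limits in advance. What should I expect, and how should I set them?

Provisionally expect a pH in the low 4s with the tea powder, and little change with the rosemary. Catechin pKa values near 8 would suggest pH 6 to 7, but that ignores 82% of your powder. Catechins keep best near or below pH 4, so the supplier may have added acid, and a few percent could use up your water's bicarbonate. Base your limits on the whole preparation.

1. Ask for the full specification, including acidulants, carriers and solution pH. An active content as low as 18% suggests a formulated blend.

2. Divide the dose by the water fraction. Here, 0.16% divided by 0.16 is 1%, or about 10 g/L. Your salt should make almost no difference to the pH.

3. Dissolve 1.0 g of your lot in 100 mL of process water and measure the pH. This step matters most. My estimate rests on a single product in which added acid is suspected but unconfirmed. Another brand, very alkaline water or added milk solids could give a much smaller drop.

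4. To cover the summer supply, prepare 10 g/L in distilled water. If it starts below pH 4.5, titrate it to 4.5 with standard sodium hydroxide. Multiply the millilitres of base by its molarity and divide by the sample volume in litres to get meq/L. Your present alkalinity is 110 divided by 50, or 2.2 meq/L. Expect a pH below 4.5 whenever the base demand exceeds the alkalinity. If it does not, or the solution starts above 4.5, expect a higher pH.

5. Before finalising the limits, melt some finished margarine at 80 °C until it separates. Draw off the water and read it at room temperature beside water from an extract-free batch.

6. Include an extract-free control acidified to match the tea batch. Acidity affects metal solubility and catechin stability, so you could otherwise mistake a pH effect for a difference between antioxidants.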